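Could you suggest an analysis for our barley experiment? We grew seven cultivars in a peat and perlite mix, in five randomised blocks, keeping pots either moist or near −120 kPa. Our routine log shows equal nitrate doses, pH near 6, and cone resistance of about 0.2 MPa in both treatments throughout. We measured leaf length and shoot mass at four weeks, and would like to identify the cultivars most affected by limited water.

A standard comparison of proportional growth loss will serve you well. Such screens become ambiguous when drying also hardens the medium, as it can in loamy sand, because impeded roots restrict shoots even with ample water. Your resistance stayed low and equal in both treatments, so hardening does not explain the difference, and you can proceed directly.

Begin by choosing a primary trait, such as leaf length, and calculating one value per pot. Fit its logarithm against block, cultivar, watering and the interaction of cultivar with watering. Inspect the residuals, then use the interaction to judge whether cultivars really respond differently.

Next, back-transform each cultivar's dry-minus-moist contrast to get a ratio with a 95% confidence interval. Repeat for shoot mass. Confirm that the cultivars reached the target dryness at similar times, as big plants use water faster.

Finally, report those with the lowest ratios as the most sensitive to this level of water shortage. Keep the claim to young plants, and avoid separating cultivars whose differences are within the uncertainty.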